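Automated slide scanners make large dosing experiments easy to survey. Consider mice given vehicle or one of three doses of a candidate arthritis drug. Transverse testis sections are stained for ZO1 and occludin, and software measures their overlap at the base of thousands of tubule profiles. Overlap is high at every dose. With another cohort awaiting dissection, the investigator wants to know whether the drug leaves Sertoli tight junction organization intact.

These scans establish only that both proteins remain basal. Sections cut the junctional mesh edge-on, so even severely fragmented networks can give overlapping dots and arcs. Scanning more profiles repeats the ambiguity.

To judge continuity, tease out fresh tubules from each dose group, fix them and stain them whole for ZO1. Collect confocal stacks through the near junctional layer and make maximum-intensity projections, excluding the far wall because it could fill gaps. Look for connected cell outlines versus fragments in several regions per mouse. Vehicle controls processed alongside must show a connected mesh.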